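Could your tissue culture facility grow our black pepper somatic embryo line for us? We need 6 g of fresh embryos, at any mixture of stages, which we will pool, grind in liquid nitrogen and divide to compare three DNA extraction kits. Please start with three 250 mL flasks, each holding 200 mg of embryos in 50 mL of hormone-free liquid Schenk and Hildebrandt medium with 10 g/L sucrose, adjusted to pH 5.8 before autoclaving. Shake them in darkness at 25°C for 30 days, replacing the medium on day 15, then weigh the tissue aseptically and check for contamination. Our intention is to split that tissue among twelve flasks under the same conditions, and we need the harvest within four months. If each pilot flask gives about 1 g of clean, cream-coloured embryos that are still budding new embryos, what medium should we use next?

Growth from 200 mg to about 1 g is a fivefold increase in thirty days. The three pilot flasks would supply about 3 g, enough to start twelve at the original density with 600 mg left over. Repeating that performance would give about 12 g around day 60, twice the requirement in half the time allowed. Even threefold growth would give 7.2 g.

The main biological doubt is whether multiplication will persist without hormones. Embryos on such medium can mature and germinate, gaining weight for a while as they cease to produce new ones. Continued budding at day 30 argues directly against that having taken over. Some maturation would also be harmless, since any mixture of stages is acceptable, and pooling the ground tissue gives all three kits the same material.

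Pepper tissue can release phenolics that brown a culture and restrain its growth, and a growing mass could exhaust the modest sugar supply. However, the pilot embryos are cream-coloured and still proliferating. The next flasks will have essentially the same inoculum, volume, aeration and medium change, so increasing their number adds no new crowding. Contamination remains possible, but at the pilot yield only six of the twelve need to survive.

Would more sucrose provide useful insurance? It would supply more carbon, but it would also raise osmotic pressure and could shift embryos from budding towards maturation. Added auxin could likewise trade organised embryos for callus. The balance for this line is unknown, and there is no shortfall to justify finding out. Genetic drift over one further passage is of little consequence for comparing extraction kits on a common powder.

The facility should use the same hormone-free liquid Schenk and Hildebrandt medium, with 10 g/L sucrose and pH 5.8 before autoclaving, keeping the culture conditions and the day 15 replacement unchanged. One passage cannot guarantee the next, but reaching 6 g in the second month is very likely, and slower growth would still leave time for another full cycle.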